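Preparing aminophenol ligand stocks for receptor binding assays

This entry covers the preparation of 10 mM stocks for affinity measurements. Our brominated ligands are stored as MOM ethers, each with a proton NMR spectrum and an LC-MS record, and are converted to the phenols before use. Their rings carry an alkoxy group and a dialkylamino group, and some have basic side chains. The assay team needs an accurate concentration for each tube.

1. Locate the bromine relative to the donors in the final phenol. Treat it as vulnerable if it is para to hydroxyl and ortho to the amino group. An isomer with bromine meta to hydroxyl may tolerate HCl, but that does not clear its relatives.

2. Deprotect vulnerable ligands with HBr. This is the decisive step. The customary methanolic HCl can produce debrominated and chlorinated analogues, which may bind the receptor too. The proposed cause is reversible loss of bromine from the protonated ring. Chloride then gives a chlorinating mixture, whereas bromide gives Br₂, which can remake the ligand.

3. Exclude hydrochloride starting materials and electron-rich scavengers. The former supply chloride, and the latter could make bromine loss permanent.

4. Run each new ligand on a small scale first, because the generality of this procedure is not established.

5. Cool a 0.1 M solution in dry methanol to −60 °C in a fume hood. Add about 4 equivalents of acetyl bromide (0.30 mL per mmol) dropwise, since generating HBr releases heat.

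6. Stir for 30 minutes in the bath and about 12 hours at room temperature. Once conversion is confirmed, evaporate under vacuum. This gives the hydrobromide without aqueous workup.

7. Examine the crude salt by LC-MS. Counting down from the product's ⁷⁹Br ion, the chloro analogue lies 44 units lower with a 3:1 isotope pair, and the debrominated analogue lies 78 lower with no halogen pattern. Proton NMR can miss the chloride because its aromatic splitting matches the product's.

8. Establish the salt composition by elemental or halide analysis. The aniline may be protonated along with the side chains, and each overlooked HBr omits 80.91 g/mol, making the stock weaker than labelled.

9. Calculate the stock from the salt's molar mass. For 1.00 mL at 10 mM, the mass in milligrams is that molar mass divided by 100.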